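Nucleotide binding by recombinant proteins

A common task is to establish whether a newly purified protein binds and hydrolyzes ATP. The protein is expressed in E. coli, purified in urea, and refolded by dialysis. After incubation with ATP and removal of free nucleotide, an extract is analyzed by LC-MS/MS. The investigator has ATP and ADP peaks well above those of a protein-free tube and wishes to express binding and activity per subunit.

The essential control is an extract of protein that never received ATP. Host ATP and ADP can persist through 6 M urea and extensive dialysis. A protein-free tube misses them, so they inflate binding and pass for product. Evidence is limited and suggests traces, which matter chiefly at low occupancy, so measure every preparation.

Extract some protein straight after purification. Then set up replicate incubations of protein with ATP, protein alone, ATP alone, and buffer. Withdraw unseparated aliquots initially and at intervals. Desalt the remainders identically, or pellet and wash large assemblies. Measure recovered protein and extract with 80% methanol containing labeled internal standards.

Calibrate in a verified nucleotide-free matrix, or treat a curve made in protein extract as standard addition. Inject solvent before ATP-free samples to exclude instrument carryover. Resolve ATP from ADP chromatographically, since ATP fragments to ADP in the source.

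For each nucleotide, work in moles with each sample's own recovered monomer:

Total occupancy = (protein with ATP − ATP alone)/monomer.

Baseline occupancy = (protein alone − buffer)/monomer.

Net gain = total − baseline.

Report all three, claiming additional binding only when the gain exceeds replicate uncertainty. A negligible baseline needs no correction. A substantial one calls for ATP labeled differently from the standards, because replacement of host nucleotide produces no net gain. Losses during separation make occupancies lower bounds, and rapidly dissociating complexes require an equilibrium method.

Obtain turnover from the unseparated aliquots. Subtract the ADP formation rates of protein alone and ATP alone from that of the full reaction, and divide by monomer concentration. Confirm it by phosphate release, a mock purification, and active-site mutants, each with its own baseline. Neither mutants nor EDTA provide a dependable blank, since mutants may retain activity and noncanonical ATPases may resist chelation.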